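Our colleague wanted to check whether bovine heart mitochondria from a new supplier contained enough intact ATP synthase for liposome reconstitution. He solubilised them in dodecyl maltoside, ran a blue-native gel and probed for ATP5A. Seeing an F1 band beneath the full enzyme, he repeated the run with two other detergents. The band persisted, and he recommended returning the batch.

The recommendation is premature. Every run contained Coomassie G-250, which can itself pull F1 away from Fo, so swapping detergents never tested that explanation. He should judge the batch by high-resolution clear-native PAGE. This means preparing a fresh extract, excluding Coomassie throughout, and supplying charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. The holoenzyme's share of total ATP5A signal then estimates intactness. The dye affects only some samples, so he should also run that extract on a blue gel. F1 seen only there points to an artefact.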